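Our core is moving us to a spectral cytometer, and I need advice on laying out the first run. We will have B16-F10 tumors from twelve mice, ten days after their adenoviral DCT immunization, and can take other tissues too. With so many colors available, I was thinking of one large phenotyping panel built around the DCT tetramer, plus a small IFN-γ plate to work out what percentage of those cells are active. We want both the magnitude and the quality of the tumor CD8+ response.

Make the stimulation plate a full partner to the large panel, and drop the percentage. Tetramer finds fewer DCT-specific cells in these tumors than IFN-γ staining does, probably because some responders have too few receptors, or ones too weak, to bind it well. Expect that on the spectral instrument too. Your calculation would give a flattering score to cells that are less sensitive and less productive than those outside the tumor.

1. Bleed and perfuse the mice, then collect tumors and spleens. You need the spleens because circulating responders also produce less cytokine than splenic ones.

2. Allocate each sample to the tetramer panel, to peptide wells and to wells without peptide. Prepare single-stain unmixing controls and unstained cells from each tissue.

3. Incubate the plate for five hours with CD107a antibody, using 1 µg/mL DCT peptide in the main stimulated wells. Add brefeldin A one hour in.

4. On the same plate, include tenfold steps down from that peptide concentration.

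5. Stain the cultured cells for viability, CD3, CD8, IFN-γ and TNF-α, and acquire every tissue with the same settings.

6. After unmixing, extend the T cell gates into the CD3-low and CD8-low regions. Nearly all stimulated blood responders in this model are dim for both, and a tight gate would discard them.

7. For magnitude, subtract the peptide-free background and put the IFN-γ count in the column beside the tetramer count. IFN-γ narrows the undercount without supplying a true total.

8. For quality, select the IFN-γ-positive events and compare their median IFN-γ signal, TNF-α frequency and CD107a frequency between tumor, blood and spleen. Scale every titration to its own 1 µg/mL well, verify that it reaches a plateau, and compare the half-maximal concentrations.

Use the large panel to describe the cells that bind tetramer, and build your figure on response quality from step 8.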